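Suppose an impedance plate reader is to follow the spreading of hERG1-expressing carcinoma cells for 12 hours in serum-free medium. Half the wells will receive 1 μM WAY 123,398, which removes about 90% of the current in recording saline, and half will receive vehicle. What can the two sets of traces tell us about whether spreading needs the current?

A treated well reports only the block achieved in that well. If spreading depended proportionally on current, we would have:

fractional drop in spreading = fraction dependent on current × fraction blocked.

Overlapping traces could mean that either factor is small. We cannot substitute 0.9 for the second, because 1 μM WAY loses much of its block after 15 minutes in Opti-MEM at 37°C. That is known for hERG1 in HEK cells, so measure the factor for your own medium.

Prepare 1 μM and a higher dose fresh in saline, in medium warmed to 37°C for 15 minutes, and in medium kept with cells for 12 hours. Apply each to voltage-clamped cells expressing hERG1. Then:

fraction blocked = 1 − (current with drug ÷ current in matching drug-free solution).

If 1 μM holds, keep it. Otherwise, record spreading over a series reaching a dose that holds. Because high doses also inhibit EAG channels, include a line with those channels but no hERG1, plus a second blocker and cell counts. Until strong block is verified, call overlapping traces inconclusive.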